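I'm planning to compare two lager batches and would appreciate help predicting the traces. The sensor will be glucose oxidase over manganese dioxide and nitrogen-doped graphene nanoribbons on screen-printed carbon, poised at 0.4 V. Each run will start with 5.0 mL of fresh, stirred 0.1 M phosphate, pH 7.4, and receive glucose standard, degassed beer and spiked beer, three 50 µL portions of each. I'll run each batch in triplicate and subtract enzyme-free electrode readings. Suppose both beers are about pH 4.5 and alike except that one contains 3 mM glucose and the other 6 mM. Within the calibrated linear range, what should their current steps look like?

Glucose oxidase produces hydrogen peroxide, whose oxidation, mediated by manganese dioxide, gives a current proportional to glucose. The enzyme is pH-sensitive, so could the beer acidify the cell? Six portions total 0.3 mL and bring roughly 10 µmol of acid against 500 µmol of phosphate. That lowers the pH by less than about 0.1 unit, equally for both batches, which is negligible.

Expect staircases of nearly equal anodic steps within each set of additions. Each unspiked portion adds about 29 µM glucose for the 3 mM beer and 57 µM for the 6 mM beer, so the latter's blank-corrected steps should be twice as tall. Standard steps should match between batches, and spiking should add the same extra height to both.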